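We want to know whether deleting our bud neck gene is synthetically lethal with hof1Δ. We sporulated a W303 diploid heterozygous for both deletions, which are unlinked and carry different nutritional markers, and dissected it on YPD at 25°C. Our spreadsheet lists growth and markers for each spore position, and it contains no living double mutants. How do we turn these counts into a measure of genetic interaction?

Repeat the dissection on synthetic complete glucose medium at 25°C before calculating any interaction. The reason follows from how spores become counts.

With two unlinked loci, each genotype makes up a quarter of N spores on average. Its expected colony count is N/4 multiplied by its survival probability on that medium at that temperature. Dividing by the wild-type count cancels N/4 and gives relative recovery, R. If the deletions affect survival independently, then:

R(double) = R(hof1Δ) × R(other deletion).

W303 hof1Δ spores die on YPD at 25°C, so the first factor is zero. You would expect no double mutants whether or not the genes interact. On synthetic medium at 25°C, most hof1Δ spores grow, and missing doubles become informative.

1. Make nonselective plates with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre. Add complete supplements, including adenine, tryptophan, leucine, histidine and uracil.
2. Digest normally, dissect onto these plates and incubate at 25°C. Start with four to seven days, allowing slow colonies time to appear.
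3. Score markers on synthetic dropout plates at 25°C. Keep patches, crosses and stock cultures on synthetic medium as well, since YPD damages the mutant after germination too.
4. Promptly freeze several independent mutants of typical small size. Unusually robust ones may have adapted or gained suppressors.
5. Confirm that R(hof1Δ) is near one. If it is low, divide one sporulation between rich and synthetic plates, at 25°C and somewhat cooler, and continue with whichever gives the best ratio.
6. Compare the observed number of doubles with the wild-type count multiplied by both single-mutant R values.

A clear absence of doubles, when both singles are recovered well, supports synthetic lethality under those conditions. The benefit of synthetic medium is established only for hof1Δ in W303, so check your other deletion's recovery separately.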